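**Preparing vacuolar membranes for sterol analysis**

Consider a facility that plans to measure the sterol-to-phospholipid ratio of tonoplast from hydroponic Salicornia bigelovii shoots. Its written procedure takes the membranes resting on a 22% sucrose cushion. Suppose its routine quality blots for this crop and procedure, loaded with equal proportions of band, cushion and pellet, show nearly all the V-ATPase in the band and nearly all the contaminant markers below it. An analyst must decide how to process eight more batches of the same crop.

The choice of fraction depends on where the target membrane goes under the conditions actually used. During overnight centrifugation on continuous sucrose gradients, S. bigelovii shoot tonoplast reaches an estimated density of 1.12 g/mL, corresponding to 26–31% sucrose. A 22% cushion has a density of only about 1.09 g/mL, so adopting one untested risks losing much of the sample. The normal starting point for these shoots is consequently a continuous gradient, from which the fractions richest in V-ATPase are combined.

In this example, however, the cushion is already validated. Because the quality blots compare equal proportions of every part of the tube, they show how the total tonoplast is distributed. Nearly all of it lies in the collected band, while the membranes that would distort a lipid measurement lie beneath. A light cut remains correct whenever markers demonstrate such recovery and purity for the same material and procedure.

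The analyst should process all eight batches as written, recover the band on the cushion, and extract its lipids.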